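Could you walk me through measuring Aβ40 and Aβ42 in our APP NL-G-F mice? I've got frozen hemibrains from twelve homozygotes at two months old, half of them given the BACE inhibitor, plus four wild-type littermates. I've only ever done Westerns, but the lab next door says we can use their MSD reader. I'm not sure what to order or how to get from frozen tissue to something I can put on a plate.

Order MSD's V-PLEX Aβ Peptide Panel 1 with 4G8 detection. Although the Arctic mutation lies within its epitope, 4G8 still binds and can be more sensitive than 6E10 in young Arctic knock-in brain. That isn't certain for NL-G-F, so compare both on pooled extract if you can. You'll also need guanidine hydrochloride, protease inhibitors, low-bind tubes and a plate shaker. Allow two plates, one for piloting dilutions.

Weigh each hemibrain frozen and homogenise in five volumes of cold TBS with inhibitors. Spin at 100,000 g for an hour at 4°C and keep the supernatant as your soluble fraction. Sonicate the pellet in ten volumes of 5 M guanidine, 50 mM Tris, pH 8, rotate for four hours at room temperature, then spin at 20,000 g for 20 minutes. Store both extracts in aliquots at -80°C. Without an ultracentrifuge, homogenise directly in guanidine for total Aβ.

Pilot one treated and one untreated brain, trying TBS extracts neat and at 1:2 and guanidine extracts at 1:20, 1:50, 1:200 and 1:1,000. Match the guanidine in the standards, because it suppresses binding. The assay involves blocking, two hours with sample and detection antibody, washing and reading. Both fractions from all sixteen mice fit on one plate in duplicate. Report results per gram of tissue.

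Expect low, possibly unquantifiable Aβ40, because the Iberian mutation favours Aβ42. Your wild-types should give a signal, as 4G8 recognises mouse Aβ. It may under-read Arctic Aβ, which should cancel in treated versus untreated fold changes, but comparing concentrations between genotypes needs matching synthetic standards.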